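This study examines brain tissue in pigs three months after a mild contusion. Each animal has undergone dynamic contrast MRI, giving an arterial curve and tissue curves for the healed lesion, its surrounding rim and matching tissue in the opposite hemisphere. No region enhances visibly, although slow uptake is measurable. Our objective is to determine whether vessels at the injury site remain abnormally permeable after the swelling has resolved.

Outcomes. We will exclude fluid-filled voxels and obtain the Patlak slope (PS) and plasma fraction (vp) from each region's average curve. Both will be reported. PS is the product of permeability and vessel surface, so vascular remodelling could change it even if the barrier has recovered.

Primary analysis. We will estimate lesion and rim contrasts against the opposite hemisphere using `mmrm(PS ~ region + vp + us(region | pig), data = d)`, and again omitting vp. The two sets will appear side by side, with confidence intervals and the vp effect.

Checks. There is no consensus on whether vp rises or falls in lesions and rims, and human findings may not transfer to pigs. We will determine each direction, plot PS against vp to assess overlap and parallel trends, and repeat the fitting with extended Tofts.

Interpretation. An elevation in both models will count as suggestive of persistent permeability. An elevation removed by adjustment will count as inconclusive, since injured tissue may retain fewer, broader vessels that carry more plasma relative to their surface. We will not describe that outcome as barrier repair.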